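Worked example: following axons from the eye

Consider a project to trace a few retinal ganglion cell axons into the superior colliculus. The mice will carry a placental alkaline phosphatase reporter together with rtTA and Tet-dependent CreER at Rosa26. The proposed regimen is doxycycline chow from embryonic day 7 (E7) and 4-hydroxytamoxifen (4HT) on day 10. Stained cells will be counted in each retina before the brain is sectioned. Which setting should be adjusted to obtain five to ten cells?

The first setting to change is the day the chow goes in. Although 4HT looks like the natural control over cell number, even a large dose marks few or no ganglion cells in this genotype once the doxycycline start slips past about E5.

Feeding should be timed from the plug and begin at E2–E4, using 1.75 mg/g doxycycline as an amount to test. The single intraperitoneal injection can stay at E10. Such schedules give sparse, dose-dependent labeling, though some give none. Feeding from conception also labels cells, but some recombine without 4HT, which weakens control over timing.

A preliminary round should therefore compare E0, E2–E4 and E7 starts under the same doses and injection day, each with chow-only litters. Cell bodies are what should be counted, because some reporters tint axon bundles without recombination. Where controls show cells, less doxycycline or a later start within the window is worth trying, provided useful labeling persists.

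Tracing should proceed on a regimen with suitable counts and cell-free controls, with spare animals to cover the roughly one-third of retinas that will be blank.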